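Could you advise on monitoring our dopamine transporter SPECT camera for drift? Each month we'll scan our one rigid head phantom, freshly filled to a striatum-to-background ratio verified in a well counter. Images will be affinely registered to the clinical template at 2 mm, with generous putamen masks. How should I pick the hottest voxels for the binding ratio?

Filling error would be most people's concern, but your well counter covers that. The other question is whether resizing lets the object's dimensions into the score, which makes differently sized subjects seem to differ in uptake.

That happens in patients. Striatal volume grows only as intracranial volume^0.4, so small heads acquire oversized striata, and a fixed count reads high by sampling their cores. Their counts need scaling by the affine determinant to the power 0.6.

This bias requires heads of different sizes, however, and you have the same plastic one every month. Its striata will be stretched alike each time. Simply average the 1,250 hottest voxels per side, divide by the reference uptake, subtract one, and chart the result against your baseline.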